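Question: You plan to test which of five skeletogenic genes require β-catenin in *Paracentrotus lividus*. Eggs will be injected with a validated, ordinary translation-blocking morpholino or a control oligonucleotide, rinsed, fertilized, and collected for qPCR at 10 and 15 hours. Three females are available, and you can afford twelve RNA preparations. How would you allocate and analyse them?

Model answer: Dependence is being judged from a downstream output, which can mislead if a remnant of the input sustains it. Old mice can produce nearly youthful inner-ear emissions despite losing many hair cells, possibly because the survivors suffice.

In this urchin, such a remnant arises when translation proceeds briefly after fertilization. Just 20 minutes supplies enough β-catenin for roughly normal skeletogenic transcript levels, even in animalized embryos. These eggs, however, contain active morpholino before they meet sperm. There is no unblocked burst, so dependent genes should lose expression and the ordinary comparison is valid.

Use two treatments at two times for each of the three females, making twelve preparations. Normalize to stable reference genes, compare each knockdown with its sibling control, and treat females as the replicates. Read consistent loss as dependence.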